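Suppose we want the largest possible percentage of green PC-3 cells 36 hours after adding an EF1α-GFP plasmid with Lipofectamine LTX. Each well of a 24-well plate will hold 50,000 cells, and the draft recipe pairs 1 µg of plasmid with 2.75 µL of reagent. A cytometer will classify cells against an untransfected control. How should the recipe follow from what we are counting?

A cell is counted as positive when plasmid gets in and is then expressed above background. We can therefore write the positive fraction as F = U × E, where U is the chance of delivery and E is the chance of detectable expression after delivery.

Using plentiful DNA presumes that U rises with dose while E holds steady. Yet cytosolic DNA triggers innate defenses, and PC-3 cells respond strongly. Assume, as is likely but unproven, that weaker activation raises E. Cutting DNA could then increase F. Alternatively, U could improve because each microgram of DNA has more lipid.

The first route requires less DNA, and the second requires a higher lipid-to-DNA ratio. Reducing DNA at constant lipid satisfies both. Shrinking both ingredients forfeits the ratio, while adding carrier restores the starting load and ratio and may cancel the benefit.

Whichever route operates, a tenfold cut in this system raises F from about 0.4 to about 0.7. We therefore use 0.1 µg of plasmid, 2.75 µL of LTX and no carrier per well.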